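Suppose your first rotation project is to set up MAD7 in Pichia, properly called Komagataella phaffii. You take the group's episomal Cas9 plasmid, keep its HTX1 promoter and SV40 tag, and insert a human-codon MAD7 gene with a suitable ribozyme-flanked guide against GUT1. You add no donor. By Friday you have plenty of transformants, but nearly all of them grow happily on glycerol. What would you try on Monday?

Most of you will say another guide. That may help, but look first at the end of the protein. The SV40 nuclear localization signal is fine on Cas9, yet on this kind of MAD7 construct it usually gives next to nothing. Take it off, and put the signal from the yeast's own Set7 protein in frame just before the stop codon. That can turn rare mutants into the majority.

I say "can" because the DNA encoding the nuclease matters too. Two genes can both be called human-optimized and both carry Set7, while one edits most colonies and the other only a minority. So copy a validated pairing base for base, and tell the vendor to leave it alone. If you can't, build several versions. And don't assume Set7 rescues every gene, because with Pichia codons it can do worse than SV40.

We know this from a narrow range of conditions, so check your rebuild. Count transformants against empty vector, patch 40–70 random colonies onto glycerol, and sequence several poor growers. That edited fraction tells you whether you have a usable tool.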